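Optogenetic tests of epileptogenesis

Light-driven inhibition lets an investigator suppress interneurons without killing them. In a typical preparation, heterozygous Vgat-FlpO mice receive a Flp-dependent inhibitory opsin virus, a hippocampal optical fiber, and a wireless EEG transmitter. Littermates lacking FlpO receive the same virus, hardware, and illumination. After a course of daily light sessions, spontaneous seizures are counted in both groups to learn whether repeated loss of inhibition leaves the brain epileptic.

Although these groups are handled alike, only one carries an insertion in the vesicular GABA transporter gene. Such carriers can seize after injection and implantation with no silencing or ablation at all. The fraction may be around half, and their seizure frequency can be high enough to pass for a lasting treatment effect. The insertion may weaken inhibition, but the evidence is limited, and surgical injury or a colony mutation could contribute. Each laboratory must therefore measure the background with its own mice and hardware.

First, and most important, make the comparison within carriers. Randomize littermates to opsin with light, opsin without light, or reporter with light, using identical surgery. Describe noncarriers separately, remembering that small groups cannot establish equivalence.

Second, obtain a baseline with the light off. Allow two weeks for recovery, then record continuous video-EEG for a week or more. The probability of capturing no seizures in T days at a daily rate r is exp(−rT). Reducing that probability to about 5% takes 3/r days, and longer when seizures cluster.

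Third, record throughout the light sessions and for at least four weeks afterward. Examine each week separately, since a strong early effect may shrink toward background.

Fourth, calculate the effect from seizure frequencies, because the proportion of animals seizing may already be high. Using group means, the effect equals (silenced carriers afterward − their baseline) − (control carriers afterward − their baseline).

Fifth, verify that control rates hold steady during treatment, and examine whether animals with higher baselines respond differently.

Finally, match the claim to the record. Where seizures preceded illumination, silencing can at most be said to have worsened epilepsy. Prolonged seizures during the sessions may also promote later ones. With neither baselines nor carrier controls, silencing cannot be distinguished from the line's susceptibility, however well opsin expression is documented.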